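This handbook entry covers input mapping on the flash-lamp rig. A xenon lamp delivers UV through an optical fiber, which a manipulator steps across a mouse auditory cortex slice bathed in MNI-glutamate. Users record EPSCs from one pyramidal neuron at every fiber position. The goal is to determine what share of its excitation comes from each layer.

Users ordinarily sum EPSCs at chloride reversal, but this misses input from neurons that never fired. The flash also drives parvalbumin (PV) interneurons, which spike sooner and appear to suppress excitatory neighbors, unequally across layers.

1. Inject Cre-dependent eNpHR3.0 virus into PV-Cre mice 2–4 weeks ahead. Check every fiber position for labeling, because expression spreads only 0.5–1 mm.
2. Apply full-field 593 nm light from 7 ms before each flash until 60 ms after it. This brief silencing avoids the epileptiform activity that GABA-A blockers produce.
3. Adjust the yellow intensity until labeled PV cells stop firing to flashes in cell-attached recordings, since expression alone does not prove silencing.
4. Map every neuron with and without yellow light, because no single correction factor suits all layers.
5. Sum EPSCs starting at 3–25 ms to exclude direct responses. Remove background by subtracting spontaneous rate × mean amplitude × 22 ms.
6. Calculate shares from the silenced map, and report each layer's silenced-to-control ratio. Some inhibition remains, so input strengths are lower bounds.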